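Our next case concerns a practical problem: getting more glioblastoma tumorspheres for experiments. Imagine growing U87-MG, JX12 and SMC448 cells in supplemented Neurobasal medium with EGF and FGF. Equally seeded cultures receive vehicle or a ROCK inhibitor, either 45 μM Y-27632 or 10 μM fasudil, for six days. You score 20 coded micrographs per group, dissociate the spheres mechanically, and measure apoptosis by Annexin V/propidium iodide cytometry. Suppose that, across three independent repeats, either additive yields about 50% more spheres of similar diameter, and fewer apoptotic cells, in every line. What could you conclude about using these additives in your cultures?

At 45 μM Y-27632 and 10 μM fasudil, we should expect some inhibition of kinases besides ROCK, including relatives such as PKN. Could those targets contribute to the extra spheres? They could, and although agreement between two chemically different inhibitors favours ROCK, their other targets partly overlap. That would matter if we were trying to establish the pathway. Our aim, however, is to obtain more spheres, and the yield is the same whichever kinase is responsible. We have measured it directly against vehicle, with equal seeding and coded images, in three independent repeats.

We can therefore conclude that either additive improves tumorsphere yield by about half over six days in all three lines. Because the diameters are similar, the higher count is not simply the same material divided into smaller clusters, and we can reasonably expect more cells to work with. The lower apoptotic fraction suggests that better survival contributes to the gain, which fits the familiar ability of these drugs to protect dissociated cells. Some of that protection may operate during the mechanical dissociation before cytometry, which would also be useful when we passage the cultures.

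For routine expansion of U87-MG, JX12 and SMC448, we can add either 45 μM Y-27632 or 10 μM fasudil to the supplemented Neurobasal medium at seeding. With similar gains from both, we can choose on cost and availability.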